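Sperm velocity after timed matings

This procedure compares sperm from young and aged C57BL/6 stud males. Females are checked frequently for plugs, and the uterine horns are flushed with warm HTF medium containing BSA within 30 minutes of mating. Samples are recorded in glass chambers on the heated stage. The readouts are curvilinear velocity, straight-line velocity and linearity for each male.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry. Even with BSA present, bare glass catches most fresh ejaculated sperm by the head, depressing straight-line velocity and linearity.
2. Mount the coated faces inward on spacers of about 100 µm. Add 37°C medium to rehydrate the film, then drain.
3. Run one fresh ejaculate on both coated and bare glass, because this coating is unproven for these samples. Never substitute epididymal sperm, which would pass on either surface.
4. Classify motile cells by eye as free, intermittently attached or continuously attached, since software may accept tethered cells as swimmers.
5. Proceed only when attachment is about 10% or less and tails beat normally. Persistent sticking calls for checking film coverage or trying poly-HEMA.
6. Keep the delays from mating to flushing to filming short and constant, because adhesion changes over time.
7. Analyze attachment-free tracks and record each male's attached fraction. If the ages differ in attachment, reanalyze with all motile tracks, since stickiness can mimic an age effect on swimming.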